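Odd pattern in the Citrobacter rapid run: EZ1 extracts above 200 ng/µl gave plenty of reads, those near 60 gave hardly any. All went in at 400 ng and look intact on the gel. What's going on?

Most likely the EZ1 elution buffer is inhibiting the transposase, possibly through sodium azide. For 400 ng, you add under 2 µl of a strong extract but nearly 7 µl of a weak one. A gel won't show that.

1. Recheck by Qubit, since NanoDrop can overestimate weak extracts.
2. Use just 2 µl, made up with water (5.5 µl for RBK004). Your roughly 120 ng may well close a chromosome.
3. If you need more DNA, clean with 1× AMPure, wash twice with 80% ethanol, elute in a small volume of 10 mM Tris, pH 8, and requantify.

The 2 µl limit is unconfirmed, so run one extract untreated, diluted and cleaned. If dilution or cleanup improves the yield, that supports inhibition.

If neither helps, re-extract from more cells or use ligation barcoding. Pool the repeats without the successful isolates so they get the sequencing capacity, aiming for 50× each.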